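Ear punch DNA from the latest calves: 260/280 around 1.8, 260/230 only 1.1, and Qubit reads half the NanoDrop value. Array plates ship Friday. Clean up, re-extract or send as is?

I'd send them as they are, provided the Qubit concentrations meet your genotyping lab's minimum. A 260/280 of 1.8 is fine, and arrays usually tolerate a 260/230 of 1.1. The low ratio most likely reflects guanidine or other buffer carryover, or tissue preservative, and it looks worse in dilute samples. A twofold gap between instruments is also common with ear tissue, because NanoDrop counts RNA and free nucleotides while Qubit measures double-stranded DNA.

Use the Qubit values for plating. The usual Illumina request is about 50 ng/µL in 10 to 20 µL, although many livestock labs accept 20 ng/µL or so. Email the provider your readings today and ask whether they enforce a 260/230 cutoff. Meanwhile, run six to eight samples, including the worst, on a 0.8 to 1% agarose gel. A strong high molecular weight band means you can ship, and a diffuse cloud near the bottom beneath that band is probably just RNA. If earlier batches had similar readings and good call rates, that is further reassurance.

Clean up only if the lab requires it, samples are too dilute, or the extracts are visibly coloured or contain phenol. Magnetic beads at 1 to 1.8 volumes, two 80% ethanol washes and elution in a smaller volume of 10 mM Tris will get a plate done in about an hour. Allow for losing roughly 10 to 30% of the DNA, try a few samples first, and repeat the Qubit afterwards. Ethanol precipitation is a cheaper alternative for a handful of tubes.

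Re-extract only those with very little DNA or a smear with no large band, since cleanup cannot repair degradation. If they won't be ready by Friday, put them in the next shipment. Keep leftover tissue and an aliquot of each extract so that any calf with a call rate below about 95% can be rerun. For the next batch, blot off the preservative before lysis and add an extra wash.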